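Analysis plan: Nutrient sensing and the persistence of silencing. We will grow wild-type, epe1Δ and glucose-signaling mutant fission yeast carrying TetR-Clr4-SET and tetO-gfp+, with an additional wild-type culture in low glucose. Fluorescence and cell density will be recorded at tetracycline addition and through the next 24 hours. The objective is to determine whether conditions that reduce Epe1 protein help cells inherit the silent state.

Eligibility will be decided from pre-tetracycline samples. We will gate at the 99th percentile of GFP-negative cells and compare entire distributions with silenced wild-type and unsilenced controls. Matching cultures will receive a retention score, final off fraction divided by initial, reported by hours and doublings. Shifted cultures will be reported as having altered initial silencing, with inheritance unresolved, since normalization cannot equalize starting chromatin. Sparse evidence suggests that git3Δ and low glucose will start less silenced, unlike epe1Δ, although both increase native boundary spreading. We will measure that shift ourselves.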